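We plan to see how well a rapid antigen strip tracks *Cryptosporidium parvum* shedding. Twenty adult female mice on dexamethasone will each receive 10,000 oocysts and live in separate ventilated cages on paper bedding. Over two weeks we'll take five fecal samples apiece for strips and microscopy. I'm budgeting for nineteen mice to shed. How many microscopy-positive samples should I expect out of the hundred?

Before estimating that, look at how the animals will live. Keeping subjects apart makes it easy to tell whose sample is whose, but it also changes their environment, and an infection can respond to its host's environment. An expectation formed under one arrangement may therefore fail under another.

Nineteen shedders in twenty is reasonable for mice housed in fours. Alone, immunosuppressed mice tend to have much weaker *C. parvum* infections, and nobody knows why. Expect eleven or twelve to shed, and very roughly thirty positive samples, about half what grouping would give. Counts may also be several times to tens of times lower. The evidence for these sizes is thin, but you risk having few strong positives, and judging the strip mostly near its detection limit. It could look poorer than it is across the range you care about.

I would house the twenty as five cages of four from the outset. Don't compromise on pairs, which can't be assumed to behave the same way. Mark each mouse, and on sampling days put it in a clean beaker for about ten minutes, collect its pellets, and return it. Keep sampling all four, since cagemates can differ enormously, and allow for both mouse and cage in the analysis. Check some microscopy results, including negatives, by quantitative PCR. With that arrangement, budget for eighteen or nineteen shedders and roughly two-thirds of samples positive.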